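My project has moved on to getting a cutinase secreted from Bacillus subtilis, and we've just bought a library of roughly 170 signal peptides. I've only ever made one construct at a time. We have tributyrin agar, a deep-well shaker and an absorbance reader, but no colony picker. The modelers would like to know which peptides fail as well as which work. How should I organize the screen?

Clone as a pool, then screen individual clones in 96-well format. Build the library in E. coli, transform Bacillus, and hand-pick about 500 colonies, giving roughly 95% coverage if representation is even. Pick randomly from plain selective agar, since choosing halos loses your failures. If the peptides arrived individually, clone them in an array instead, which preserves their identities.

Include empty-vector, no-peptide and known-secretor controls on each plate, and save glycerol copies. Grow for about 24 hours, spin, and assay diluted supernatants with p-nitrophenyl butyrate at 405 nm, normalizing rates to OD600. Pilot one plate first, stamping onto tributyrin as a cross-check. Call failures from the liquid assay, since weak secretors may give no halo.

Sequence every clone, ideally using barcoded amplicons, then build missing peptides individually. Retest winners and failures in triplicate, confirming that failures carry an intact cutinase gene.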